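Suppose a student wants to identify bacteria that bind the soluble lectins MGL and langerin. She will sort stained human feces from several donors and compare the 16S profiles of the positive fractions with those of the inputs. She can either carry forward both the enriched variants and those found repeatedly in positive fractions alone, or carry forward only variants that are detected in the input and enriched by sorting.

**1. Which option should she take, and why?**

She should take the first. Some variants undetected in the input recur in positive fractions, and strains matching them can bind specifically, however misplaced they seem. A strain of *Aquamicrobium defluvii*, from a genus associated with sewage sludge, binds both lectins. The second option throws away leads of this kind. She must keep them on a separate, unscored list, because an enrichment ratio needs a measured input abundance.

**2. How should she decide which to pursue first?**

She should collect the same number of events from the positive and negative gates of one stained sample and sequence both. She should also sequence a blank that contains no sample but goes through staining and sorting.

Variants concentrated on the positive side come first. If a variant is about equally common on both sides, its recurrence tells her nothing about binding. If it appears in the blank, that points to a source outside the donor, although the organism might still bind.

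**3. What must she do before calling something a binder?**

She should obtain pure cultures of all species matching the chosen variant, since one may bind while another does not. She then stains each with 25 µg/mL lectin and a series spanning 0–50 µg/mL, in buffer with 2 mM CaCl₂, and measures fluorescence by flow cytometry. Competing sugar must block the signal: 100 mM GalNAc for MGL or 20 µg/mL mannan for langerin. In a separate tube, 10 mM EGTA must also block it.

The result describes that strain as grown. A positive does not show that the species was sorted or inhabits the donor, and a negative does not exclude binding by the sorted cells, whose glycans may differ. She should record the variant as one finding and name each strain passing both blocks as a binder in another.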